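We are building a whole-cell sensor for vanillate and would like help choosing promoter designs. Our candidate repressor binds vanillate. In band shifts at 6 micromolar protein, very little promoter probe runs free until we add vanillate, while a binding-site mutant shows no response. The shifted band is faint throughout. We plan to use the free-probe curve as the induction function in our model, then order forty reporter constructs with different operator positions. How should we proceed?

Hold the order until you know that vanillate weakens operator binding, because every design assumes it. Your curve could instead describe vanillate keeping protein and DNA from precipitating. A mutant that cannot bind vanillate would lose that response as well.

Requantify the gels, wells included, scaling everything to the total in the probe-only lane. Tabulate free DNA, discrete complex, well signal, smear and the unaccounted remainder. If vanillate recovers DNA from the wells or remainder while complex stays level, keep that curve out of your model. Confirm by checking how much material a spin removes with and without vanillate.

Next, reduce protein or adjust salt or detergent until little sediments. Use cleared samples for replicated thermophoresis titrations with no additive, saturating vanillate and a nonbinding analogue. Divide each Kd by the no-additive value.

If vanillate's increase clearly exceeds both experimental uncertainty and the analogue's, model with those constants and order the constructs. Otherwise, try one pilot reporter first, since regulation in cells might involve another site or a partner protein.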